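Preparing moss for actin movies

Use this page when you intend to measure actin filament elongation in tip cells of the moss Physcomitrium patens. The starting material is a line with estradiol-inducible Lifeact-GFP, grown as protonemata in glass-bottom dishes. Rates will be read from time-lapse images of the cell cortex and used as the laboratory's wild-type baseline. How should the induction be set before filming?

1. Use the lowest estradiol dose that leaves filaments trackable. Excess Lifeact can slow cables about sixfold in healthy-looking Aspergillus nidulans, so bright labelling is a risk in moss too.
2. Find that dose by titration. The fungal recipe, 2% threonine plus 0.01% glucose, regulates alcA and cannot be assumed to transfer.
3. Repeat the measurement at clearly higher expression, because appearance cannot validate rates. If they agree, keep the lower dose. If dimmer filaments are faster, reject the higher dose and recheck with less probe or another marker.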